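PCR on nasal swabs is meant to find sheep carrying a respiratory mycoplasma. I read that something in the extracts, possibly abundant background DNA, inhibits the reaction so much that tenfold dilution reveals carriers missed by undiluted samples.

Dye assays for seawater surfactants have a related weakness. Pooling two cartridge extracts lets negatively charged surfactants conceal positively charged ones, probably by pairing with them, so the extracts must be assayed separately. In each case, the response depends on what else is in the tube.

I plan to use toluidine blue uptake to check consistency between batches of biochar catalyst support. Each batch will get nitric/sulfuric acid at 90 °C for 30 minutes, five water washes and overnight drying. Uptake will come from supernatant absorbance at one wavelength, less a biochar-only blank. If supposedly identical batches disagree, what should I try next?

I would be judging a possibly mixed solution against pure dye, and an unnoticed ingredient can make a target seem scarce. My residual dye corresponds to the mycoplasma DNA or the concealed surfactant, and anything dissolving from the char corresponds to the inhibitor or pairing partner. A batch that sheds more would probably seem to adsorb more, so I might reject good supports for the wrong reason.

I can't borrow either fix. Dilution is unvalidated here, and the interfering material would enter during the very contact I need to measure.

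Char oxidized this harshly can keep releasing brown fragments after repeated washing. They apparently bind dye in solution and red-shift its band by about 35 nm, which a dye-free blank cannot undo. So my next step is to scan every batch's supernatant, subtract its leachate spectrum, and overlay a dye-only control. I'll also add known dye to solid-free leachate, which should match buffer standards if the assay is sound. Until then, I'll issue no percentages. Shifted batches will need a separately validated method, such as extracting dye from the solid.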